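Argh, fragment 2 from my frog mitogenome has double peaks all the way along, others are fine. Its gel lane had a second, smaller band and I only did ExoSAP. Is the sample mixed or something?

The sample is probably fine, since mixed DNA should affect your other fragments too. Almost certainly you sequenced both bands together. ExoSAP removes leftover primers and nucleotides but leaves a second PCR product intact, so you get two overlaid reads.

The quickest fix is to run 25 to 50 µl of the PCR on a 1 to 1.5% gel until the bands are well separated, then cut out the one of the expected size, purify it and resequence in both directions. Use blue light or keep the UV exposure brief. If the yield is poor, reamplify a 1:100 dilution of the purified band for about 20 cycles.

If you'd rather get a single band, try an annealing gradient from your current temperature to about 6°C higher, with less template and around 30 cycles. Failing that, sequence with an internal primer, which should read only the right product, or design new PCR primers from your neighbouring fragments.

BLAST the clean read and check its overlaps, because frog gene order varies and the expected size can mislead. If fragment 2 covers the control region, the two bands could be repeat-length variants, so cut out both. Should the purified band still go messy after a particular point, suspect a repeat or homopolymer there and read in from the other side, or clone it.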